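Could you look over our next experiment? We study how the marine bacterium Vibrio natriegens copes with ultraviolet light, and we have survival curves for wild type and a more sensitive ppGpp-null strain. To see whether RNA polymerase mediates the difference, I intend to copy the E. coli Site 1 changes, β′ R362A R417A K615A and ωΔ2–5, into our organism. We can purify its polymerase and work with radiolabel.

Redesign the mutant so that it loses guanine recognition. Align your β′ with that of E. coli and, if the residues are conserved, make the equivalents of K615A, I619A, D622A and Q623A. Do not alter ω. In E. coli, this gives nearly ppGpp-null sensitivity. The set you proposed rests on low-resolution structures, mostly removes phosphate contacts, and can hide much of the site's contribution.

Whether this design transfers to your species is a hypothesis, so test binding next. Titrate wild-type and mutant elongation complexes against 0.1 µM labeled ppGpp, spot onto nitrocellulose, and fit fraction bound = Bmax × C/(Kd + C). Here C is complex concentration and Bmax is maximal binding. You need a clear wild-type signal that the mutations remove.

Then run ultraviolet curves for wild type, the mutant, the null, and the mutant in the null background. The last two should match if the mutation acts only through ppGpp. Should the single mutant prove mild, consider other targets only once you know that binding is gone.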